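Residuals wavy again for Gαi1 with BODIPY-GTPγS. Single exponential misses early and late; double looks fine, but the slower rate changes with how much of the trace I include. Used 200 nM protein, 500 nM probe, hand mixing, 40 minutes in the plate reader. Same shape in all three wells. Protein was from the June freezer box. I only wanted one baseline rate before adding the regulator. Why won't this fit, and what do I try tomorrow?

Your trace probably hasn't reached a plateau, so the second exponential is fitting drift or an undefined endpoint. Binding to Gαi1 is limited by GDP release, which can have a half-time of tens of minutes at room temperature.

Try these together tomorrow:

- Read for two to three hours at 30 °C in a sealed, nonbinding plate. Prewarm everything, since warming distorts the early points.
- Include probe alone, and protein preincubated with 100 µM unlabeled GTPγS before adding probe. If these drift, read less often and subtract the blocked control.
- Compare your current mix with 50 to 100 nM protein and 1 µM probe. Your 2.5-fold excess allows depletion and competition from released GDP.
- Run another prep if you have one. If only June's stays biphasic, retire it.

A late decline only in the active wells could be slow probe hydrolysis, in which case switch to unlabeled GTPγS and tryptophan fluorescence.

Accept a single exponential, with linear drift if the controls justify it, once trimming the last third barely changes the rate. Otherwise, use the initial slope over the first 10% or so of the rise. That is enough to compare matched wells with and without regulator, so put both on the plate.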